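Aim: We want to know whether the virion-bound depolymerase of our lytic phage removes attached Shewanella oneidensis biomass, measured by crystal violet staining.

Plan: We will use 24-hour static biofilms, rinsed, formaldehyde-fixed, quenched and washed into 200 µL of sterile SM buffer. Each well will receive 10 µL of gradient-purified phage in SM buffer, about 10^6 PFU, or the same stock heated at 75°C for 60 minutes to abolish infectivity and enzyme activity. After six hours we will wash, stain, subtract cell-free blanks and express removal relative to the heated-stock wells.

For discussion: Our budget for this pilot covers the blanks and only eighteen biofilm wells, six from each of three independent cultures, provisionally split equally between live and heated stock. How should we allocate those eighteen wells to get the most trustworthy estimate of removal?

The main rival for our eighteen wells is a buffer-only group, which we would need if heated stock could itself change the staining. That looks very unlikely. A million virions weigh around 0.1 ng, whereas a stainable biofilm contains micrograms of material, so even if every denatured particle stuck, we would not see it. Gradient purification should have removed most lysate debris and host enzymes, and both arms receive the same 10 µL of SM. Losses from soaking and washing are also shared. A third arm would cut us from three wells to two per condition in each culture, increasing the error from well scatter by about a fifth for little return.

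Fixation rules out lysis and phage multiplication, which helps us attribute removal to the enzyme. It also means that the particles we add are all we will ever have. A well may hold ten to a hundred million attached cells, giving us only one infectious particle per ten to a hundred cells. In six hours a phage diffuses roughly half a millimetre, in liquid several millimetres deep, so many will never reach the biofilm. Each that arrives can cut repeatedly, but its enzymes are confined to one small spot, and crosslinked cells may stay attached after nearby polysaccharide is cleaved.

Crystal violet wells commonly differ by 10 to 20%, so with nine per arm we would probably need removal of around a fifth or more to see it convincingly. There is a substantial risk that this dose falls short even with an active depolymerase, and no rearrangement of wells would fix that. A hundredfold higher dose would still add only about 10 ng, leaving the heated control sound.

We should keep three live and three heated wells from each culture, calculate removal within each culture, and report those three values with their mean. We can be confident in that allocation. Our one precaution should be to use a more concentrated stock in both arms, ideally 10^8 PFU or more per well, because a flat result at 10^6 would tell us little about the enzyme.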